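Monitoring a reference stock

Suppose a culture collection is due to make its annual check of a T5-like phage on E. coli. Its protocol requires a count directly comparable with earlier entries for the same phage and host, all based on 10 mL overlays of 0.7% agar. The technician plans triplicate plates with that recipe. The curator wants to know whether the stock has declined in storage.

Overlay composition becomes a concern when the aim is the highest count or large plaques. For such phages, 0.3% agar gives two to four times the titer of conventional overlays and outperforms equally dilute agarose. Here, however, the quantity wanted is change against a record made in 0.7% agar. Keeping that recipe avoids introducing a shift, whereas softening it would raise the count and could conceal a real loss. The technician should therefore use 0.7% agar, keep the other conditions unchanged, and compare the mean directly with earlier entries.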